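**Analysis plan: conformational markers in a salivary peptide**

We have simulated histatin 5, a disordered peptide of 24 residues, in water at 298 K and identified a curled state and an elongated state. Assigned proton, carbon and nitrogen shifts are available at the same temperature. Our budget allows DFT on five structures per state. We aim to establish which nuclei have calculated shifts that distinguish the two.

A simulation snapshot captures one water arrangement, whereas a measured shift averages over a vast number. Across only five snapshots, explicit waters can add enough variation to obscure most conformational differences. We will therefore calculate shieldings in continuum solvent alone, accepting underestimated amide proton shifts because constant offsets cancel between states.

**Structures.** Each state will contribute a representative frame and its four closest matches within about 2 Å RMSD. These will undergo PM7 relaxation inside a frozen first hydration shell, which will then be discarded.

**Shifts.** UCBShift-X, SPARTA+ and PPM will be run first, as they can match or exceed DFT's discrimination for the nuclei they cover. GIAO calculations will follow, using ωB97X-D3/cc-pVDZ and COSMO (ε = 78.4). Each residue will be treated in a capped fragment including all residues within 4 Å. Shieldings will be converted by δ = σ(reference) − σ + δ(reference).

**Decision rule.** We will calculate S = |mean_curled − mean_elongated| / √[(s_curled² + s_elongated²)/2], where s denotes the within-state standard deviation. A nucleus is sensitive if S exceeds 3.29, equivalent to under 10% overlap of equal-width Gaussians. No nucleus will be excluded by element or atom type, since neither reliably predicts sensitivity.

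**Interpretation.** Most nuclei are expected to fall short. Mean differences and scatter will be tabulated separately, and nuclei identified by several methods will take priority. Amides that replace a hydrogen bond to water with an internal one will be provisional, as their offsets may differ between states. Experimental shifts are ensemble averages and will be used only to detect systematic error.

**Verification.** Evidence for this solvent treatment is limited and mixed across laboratories. The analyst will repeat three residues with waters within 4 Å and compare both terms of S. Greater separation will not be taken as proof of greater accuracy.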